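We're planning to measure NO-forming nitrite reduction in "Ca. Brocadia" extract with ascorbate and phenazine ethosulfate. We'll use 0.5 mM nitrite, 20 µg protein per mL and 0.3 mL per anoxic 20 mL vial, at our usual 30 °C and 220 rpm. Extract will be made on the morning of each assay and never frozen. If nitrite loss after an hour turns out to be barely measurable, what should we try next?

Best answer: Most people would blame decay in storage, but same-day extract makes that a poor first suspect.

I'd look at the setting carried over from your other work, the agitation. It is normally assumed to be helpful or harmless, so it escapes troubleshooting. Yet it can relieve only a transport bottleneck, and a slow reaction in a thin film may have none, while the protein experiences the motion regardless.

Your NO should diffuse out of the liquid in minutes. In the related anammox bacterium "Ca. Kuenenia", extract assays benefit from more headspace but have shown lower activity when shaken. That rests on little evidence and has no known mechanism, so for Brocadia it is only a suspicion. If it carries over, turning up the speed could leave you calling an active extract inactive. An hour is also short: even at the Kuenenia reference rate you would use only a tenth of your nitrite.

Next, split one extract between standing and shaken replicates, with enzyme-free blanks for each condition. Keep 0.3 mL in 20 mL vials throughout, so that headspace stays constant, and hold both sets in the dark at 30 °C. Sample for two to four hours and compare the linear, blank-corrected slopes. If agitation is costing you activity, the standing set should be faster. If both are faint, raise the protein to 40 µg/mL. Adopt static incubation unless the shaken set clearly wins.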